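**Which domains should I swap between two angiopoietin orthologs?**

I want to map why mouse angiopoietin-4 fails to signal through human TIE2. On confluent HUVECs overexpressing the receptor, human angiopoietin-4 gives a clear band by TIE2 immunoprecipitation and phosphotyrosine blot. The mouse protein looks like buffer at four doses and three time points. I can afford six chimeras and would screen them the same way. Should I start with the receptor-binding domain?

**Best answer**

Hold the order, because the failure you want to map may not exist. Mouse angiopoietin-4 can activate human TIE2 at cell-cell junctions while looking negative by blot. Your pulldown mixes those few active receptors with all the idle ones. More doses and times may not fix that, and the human protein's band doesn't prove you could see a weak response.

Treat confluent coverslips for an hour with each ortholog, titrating from about 300 ng/mL, alongside buffer, angiopoietin-1 and angiopoietin-2. Fix, label nuclei, total TIE2 and pTyr992-TIE2, and image at fixed, unsaturated settings. Without looking at the phospho signal, trace a few hundred randomly chosen contacts per treatment. For each, calculate (phospho − background)/(total − background). Compare experiment means from at least three independent runs.

If your mouse protein repeatedly beats buffer, it is a weak junctional agonist, and your chimeras would be mapping a difference in strength. Score them by imaging as well as blotting. Also compare both parents on a nonreducing gel. Smaller mouse oligomers would make the oligomerization region worth swapping, although that explanation remains unproven.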